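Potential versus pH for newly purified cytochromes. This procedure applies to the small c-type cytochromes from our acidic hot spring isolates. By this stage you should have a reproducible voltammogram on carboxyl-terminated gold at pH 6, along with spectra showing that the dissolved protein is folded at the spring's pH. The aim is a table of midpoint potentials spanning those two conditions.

1. Complete the pH 6 measurements first, because acid can permanently inactivate adsorbed protein that stays folded in solution.
2. Lower the pH gradually, using one fresh film per value, so damage cannot carry forward.
3. Return to pH 6 and calculate final over initial baseline-subtracted peak area. Compare with identical exchanges at constant pH to account for wash-off.
4. Reject collapsed waves and unrecovered films, which may hold distorted protein, although that mechanism is unproven.
5. Repeat for every protein and coating, because their limits differ.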